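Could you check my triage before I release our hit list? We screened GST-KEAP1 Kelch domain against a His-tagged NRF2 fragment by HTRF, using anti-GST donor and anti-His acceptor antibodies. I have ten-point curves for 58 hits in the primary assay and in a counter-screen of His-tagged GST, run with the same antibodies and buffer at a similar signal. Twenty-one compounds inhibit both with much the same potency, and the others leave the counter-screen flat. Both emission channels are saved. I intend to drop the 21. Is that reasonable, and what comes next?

Yes, drop them. Counter-screen activity is ambiguous when the control protein includes one of the partners or a close relative, because a real ligand can then bind the control and change its signal. Yours is His-tagged GST, with no KEAP1 or NRF2 in it. Binding to either partner cannot explain inhibition in those wells, so the usual interpretation holds.

1. Confirm that both assays were processed alike. For every well, calculate R = 10,000 × emission at 665 nm / emission at 620 nm. Then calculate percent inhibition = 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), using each assay's own vehicle and background wells.

2. Look at the raw 620 nm readings for all 58 compounds. A marked, dose-dependent shift can reveal quenching or compound fluorescence that the ratio would disguise as inhibition.

3. Remove the 21 and record them as assay interference. Their similar potency in the two assays points to something the assays share, such as the tags, antibodies or fluorophores. You need no further control to justify that decision.

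4. Advance the other 37, provided their donor readings are sound. Their flat counter-screen curves argue against detection artefacts, but do not tell you which protein they bind.

5. Measure direct binding to the Kelch domain without GST, using SPR or thermophoresis. Watch solubility across the concentration range, because a compound that aggregates or denatures KEAP1 could also have passed your filter.

6. Test whether the promising compounds disrupt the native complex by co-immunoprecipitation. Divide the partner signal by the amount of bait recovered, so that a poor pull-down is not mistaken for disruption, and compare with vehicle.

7. Take the confirmed compounds into a cellular assay of pathway activity, such as expression of NRF2 target genes.

You can release the list once the calculations and donor readings have been checked.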